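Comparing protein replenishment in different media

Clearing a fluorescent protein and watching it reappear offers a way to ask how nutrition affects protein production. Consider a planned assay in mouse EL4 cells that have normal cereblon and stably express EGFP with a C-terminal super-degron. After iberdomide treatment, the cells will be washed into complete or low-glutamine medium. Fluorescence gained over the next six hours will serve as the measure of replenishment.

Such an assay assumes that the drug's influence ends with the wash. With 0.1 or 1 μM iberdomide, that assumption is unsafe: even in complete medium, EGFP goes up at 3 h and back down at 6 h. A weak endpoint could therefore be blamed on poor synthesis when it reflects the clearing dose.

Clearing with approximately 10 nM takes scarcely longer and permits a sustained return. Under normal culture conditions, expect about seven-tenths of the original fluorescence by 3 h and much the same at 24 h. Because the signal levels off early, a six-hour gain is a poor measure of rate even at this dose.

First establish the line's behavior in complete medium. Apply vehicle, 10 nM and 1 μM for 6 h, wash uniformly, and measure EGFP and a reference separately at 0, 3, 6 and 24 h. Provided the low-dose signal holds, clear with 10 nM and compare the media using several readings within the first three hours, with vehicle controls in each medium.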